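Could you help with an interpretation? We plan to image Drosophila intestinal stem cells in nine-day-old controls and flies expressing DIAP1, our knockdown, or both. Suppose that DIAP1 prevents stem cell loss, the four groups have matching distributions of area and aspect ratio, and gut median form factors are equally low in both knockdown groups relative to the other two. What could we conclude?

With any indirect score, I ask whether something else that drives it differs between groups. Surfactant halos around bacterial colonies, for example, reflect how far molecules travel as well as how active they are. Your candidate is size: DIAP1 can itself enlarge these cells, and larger cells are more convoluted in each genotype, which can counterfeit a lasting defect.

That requires unequal sizes, however, and in your scenario the area distributions agree, including that of DIAP1 alone. Size matching would add nothing. Use your ordinary comparison of gut medians, and conclude that apoptosis is probably not the main cause of the deformation, although other forms of cell death remain possible.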